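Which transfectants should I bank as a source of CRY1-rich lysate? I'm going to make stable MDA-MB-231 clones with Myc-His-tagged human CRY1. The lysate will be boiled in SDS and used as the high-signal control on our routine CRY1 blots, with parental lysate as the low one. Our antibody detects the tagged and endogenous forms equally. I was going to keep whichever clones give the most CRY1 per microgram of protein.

Your product is boiled lysate, so the amount of CRY1 in it is the very property you need. With an antibody that sees both forms equally, the blot measures that amount directly, and your plan is right.

Ranking by abundance causes trouble when someone wants cells in which CRY1 is working as a repressor. An MDA-MB-231 line carrying tagged CRY1 can repress its targets and have over tenfold more CRY1 mRNA, yet contain less total CRY1 protein than its parent. That person would lose a useful line by rejecting it. For you, the same line would make a poor high-signal control, and rejecting it is correct.

1. Grow the clones and the parental cells in the format you will use for production, and harvest at similar density. Culture format matters because suspension growth can lower CRY1.
2. Lyse every sample in the same way and measure its protein concentration.
3. Load equal amounts, including a parental lane on every gel so that you can compare across blots.
4. Probe for CRY1 and actin, and capture an image within the linear range of detection. Saturated bands would hide differences among your best clones.
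5. Subtract background and add the slower tagged band to the endogenous band. Both contribute to the CRY1 in your lysate.
6. Calculate (clone CRY1 sum/clone actin) ÷ (parental CRY1 sum/parental actin), and rank the clones by that value.
7. Discard clones at or below one, and take the highest of those clearly above it.

Bank the top two or three, grow a large batch of the best, and freeze its lysate in single-use aliquots.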